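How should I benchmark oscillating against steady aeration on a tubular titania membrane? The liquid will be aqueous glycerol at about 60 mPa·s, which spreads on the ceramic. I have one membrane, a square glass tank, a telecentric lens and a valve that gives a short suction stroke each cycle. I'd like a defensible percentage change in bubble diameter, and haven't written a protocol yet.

With only one membrane, your test piece is also its own control. That works provided that testing leaves it as it was. If it keeps a trace of the treatment, the reference moves towards the treated value as soon as you have tried the treatment once.

Your suction stroke could leave such a trace. With alumina diffusers in viscous, wetting liquids, steady bubbles stay about a quarter to nearly a half smaller after oscillation, probably because the pores take up liquid. This can last half an hour, or possibly until drying. For titania in glycerol it is only a suspicion, but switching back and forth would then understate your percentage.

Get all your steady data before the membrane feels a single suction stroke. Install it clean and dry, and adjust the valve with the tank shut off. After size stabilises, record steady flow for, say, forty minutes to gauge drift, then oscillatory flow for about as long at the same mean delivered flow. Use those two blocks for your percentage. Finally, follow steady flow for another hour as a separate condition. Interleave modes in future only if both the mean and the size histogram return promptly to the original baseline.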